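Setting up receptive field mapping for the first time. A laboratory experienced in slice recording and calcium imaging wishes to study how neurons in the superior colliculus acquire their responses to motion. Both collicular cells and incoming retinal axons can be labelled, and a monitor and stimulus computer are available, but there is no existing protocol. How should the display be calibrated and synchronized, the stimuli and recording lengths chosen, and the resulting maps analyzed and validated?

Start with sparse noise and moving bars in head-fixed mice, imaging superficial collicular cells and retinal boutons in separate animals. PsychoPy or Psychtoolbox will do.

- Place the monitor about 20 cm from the contralateral eye, correct for viewing angle, and linearize gamma with a photometer, at roughly 30 to 50 cd/m² mean luminance.
- Record a corner photodiode and microscope frame triggers on one acquisition board. Shield the objective, and check for screen leakage with the laser shuttered.
- Image at 15 to 30 Hz while tracking the pupil. Locate the field with 10° squares, then present 5° light and dark squares for 300 ms each, 10 to 15 times per position.
- Show bars in eight shuffled directions at 10 and 40°/s, ten times each. Add 15 minutes of bar noise at 10 Hz for space-time maps.
- Extract traces with Suite2p, subtract neuropil, estimate ON and OFF maps separately by ridge regression, and fit Gaussians.
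- Require split-half agreement, held-out prediction better than time-shifted controls, and smooth retinotopy.

Then compare bouton and cell preferences at matched locations. Agreement suggests inheritance, although proving it requires manipulating the inputs. If inheritance falls short, check whether individual boutons' timing, field size, elongation or surround changes along the cells' preferred axis. In principle, spatial differences alone can build a preference from untuned inputs without tilting the cell's own space-time map. Calcium blurs small latency differences, so use electrophysiology if timing becomes central.

Pilot on cell bodies, whose signals are stronger. Posteromedial colliculus is accessible without removing cortex, but needs the monitor high and lateral.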